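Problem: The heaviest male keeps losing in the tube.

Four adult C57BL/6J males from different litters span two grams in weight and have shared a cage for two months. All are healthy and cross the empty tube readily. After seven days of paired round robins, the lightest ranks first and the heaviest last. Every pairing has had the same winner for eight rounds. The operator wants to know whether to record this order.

Tube outcomes arise when one mouse yields to another, and they repeat when the two have an established relationship. They can mislead when singly housed strangers meet only in the apparatus. Such males often keep trading places over a week, probably for lack of territorial interaction. The remedy in that case is to have each pair meet in both home cages before ranking. Results on this vary among laboratories, so anyone testing strangers should check their own reversal rates.

These four have shared a cage for two months. They have had ample opportunity to form a hierarchy, and staged encounters are unnecessary. Their record supports this, because chance would reverse a pair's winner about half the time, whereas these winners have held for eight rounds. That also exceeds the four unchanged round robins required before a manipulation.

The heavy male's position is no sign of a fault, since weight is a poor guide to rank among closely matched animals. Record the order as measured, leave the housing as it is and continue the experiment.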